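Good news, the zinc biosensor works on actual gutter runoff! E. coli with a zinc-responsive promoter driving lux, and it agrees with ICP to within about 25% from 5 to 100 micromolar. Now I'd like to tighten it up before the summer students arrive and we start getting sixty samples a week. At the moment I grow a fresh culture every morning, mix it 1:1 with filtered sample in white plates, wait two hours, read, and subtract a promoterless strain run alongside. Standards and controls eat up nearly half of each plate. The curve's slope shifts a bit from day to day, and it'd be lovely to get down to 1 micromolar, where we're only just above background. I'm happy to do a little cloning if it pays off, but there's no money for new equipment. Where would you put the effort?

I'd put the effort into frozen, single-use cells first, then a better assay medium. The morning culture is your likeliest source of slope drift, and the medium may get you to 1 micromolar without cloning.

1. Freeze one large batch. Harvest at an OD600 of about 0.4, concentrate tenfold in medium with 15% glycerol, and store aliquots at minus 80. Dilute to a fixed OD and allow a fixed recovery, starting with 30 to 45 minutes. Without that freezer, standardize the harvest OD and timing of fresh cultures.

2. Reduce zinc background and binding. LB both contains and binds zinc, and phosphate can precipitate it. Try MOPS minimal medium with glycerophosphate as the phosphorus source and no added zinc, made in plastic. Run a filter blank too.

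3. Use more sample. Three or four parts sample to one of concentrated cells and medium gives 50 to 60% more zinc per well. Compare reads at one, two and three hours, choosing the time that best separates 1 micromolar from the scatter of the blanks.

4. Trim the controls. Duplicate standards at 0, 1, 3, 10, 30 and 100 micromolar, two extra blanks and a duplicate ICP-checked runoff take 16 wells, leaving room for 40 samples in duplicate. Keep that curve on every plate. If your old data show that the promoterless signal is small and steady, cut it to two wells. Zinc-spiked repeats of new or odd samples are more informative because they reveal toxicity and binding.

5. Clone only if 1 micromolar is still marginal. Assuming yours is a ZntR-based sensor, my first choice would be a zntA deletion host, which retains more zinc. It will also saturate and suffer toxicity sooner, so strong samples will need diluting.

Before the students arrive, run about ten ICP-measured samples, including several near 1 micromolar, on three separate days. Use unacidified portions for the biosensor, and give ICP the same filtrate.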